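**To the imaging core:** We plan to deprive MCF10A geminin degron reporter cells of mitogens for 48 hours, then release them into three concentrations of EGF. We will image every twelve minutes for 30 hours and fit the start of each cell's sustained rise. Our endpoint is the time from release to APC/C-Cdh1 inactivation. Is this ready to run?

**Reply:** I paused over the use of a familiar timing marker in cells emerging from rest. When one event stands in for another, their spacing has been learned in some particular population, and may not hold in the next. With this reporter, onset roughly marks replication in cycling cells, but comes about an hour before detectable synthesis in MCF10A released from starvation. Anyone calling it S-phase entry there would be early.

That error requires an inference from the reporter to replication, and your endpoint involves none. The degron accumulates because APC/C-Cdh1 stops marking it for destruction, so you are timing the event that it actually reports.

Go ahead as written. Use the same onset fit at all three concentrations, subtract the release time, and report the results as APC/C-Cdh1 inactivation times, with no offset added.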